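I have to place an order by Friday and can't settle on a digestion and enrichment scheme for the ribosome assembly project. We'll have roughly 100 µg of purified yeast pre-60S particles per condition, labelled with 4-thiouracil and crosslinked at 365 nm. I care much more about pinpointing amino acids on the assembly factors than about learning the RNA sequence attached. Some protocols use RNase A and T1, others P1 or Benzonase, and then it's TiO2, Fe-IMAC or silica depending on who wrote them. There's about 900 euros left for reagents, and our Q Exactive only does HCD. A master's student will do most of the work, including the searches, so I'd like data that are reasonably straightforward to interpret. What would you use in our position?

I'd use Benzonase plus P1, trypsin and TiO2, which should fit your budget. P1 leaves mostly mono- and dinucleotide adducts, simplifying HCD localisation.

1. Denature in 4 M urea, then dilute below 1 M with Tris, pH 7.5.
2. Digest with 250 U Benzonase and 1 mM MgCl2 for two hours at 37 °C, then trypsin (1:50) overnight.
3. Desalt, then digest with P1 following the supplier's conditions, since units differ.
4. Desalt again, load onto TiO2 in 80% acetonitrile, 5% TFA and 1 M glycolic acid, wash, and elute with ammonia.
5. Start at 28% collision energy and search with OpenNuXL's 4SU settings. Make sure they include both 4-thio-UMP minus H2S (+306.0253 Da) and its two-phosphate form (+385.9916 Da), which can dominate even though P1 leaves monophosphates.

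Pilot one sample alongside a no-UV control, and check which adducts you get. Fe-IMAC is a good substitute if already established locally. RNase A/T1 preserves more sequence information, while silica better suits lysates.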